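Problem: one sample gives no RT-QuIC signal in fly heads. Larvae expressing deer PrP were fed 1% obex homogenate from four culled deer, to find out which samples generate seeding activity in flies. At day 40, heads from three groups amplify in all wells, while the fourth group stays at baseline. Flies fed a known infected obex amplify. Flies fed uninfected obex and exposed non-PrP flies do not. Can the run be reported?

Yes. Fly RT-QuIC becomes misleading when larvae have eaten blood or a blood fraction, which can accelerate climbing loss and death without yielding detectable seeds. These larvae ate obex, which is brain tissue. Infected brain produces seeding in PrP flies, so the readout suits the inoculum, and the positive control is the same kind of material as the samples.

Read the plate in the normal way.

1. Apply the laboratory's preset fluorescence threshold, time limit and replicate rule.
2. Record the controls. The infected obex shows that feeding and amplification worked, the uninfected obex shows no spontaneous signal, and the negative non-PrP flies argue against leftover inoculum.
3. Report seeding detected for three samples and not detected for the fourth, stating the dose and fly age.

The usual detection limit applies, so the fourth result does not exclude a very low prion level in that deer. The question asked was which samples generate seeding, however, and this run answers it without additional climbing or survival experiments.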